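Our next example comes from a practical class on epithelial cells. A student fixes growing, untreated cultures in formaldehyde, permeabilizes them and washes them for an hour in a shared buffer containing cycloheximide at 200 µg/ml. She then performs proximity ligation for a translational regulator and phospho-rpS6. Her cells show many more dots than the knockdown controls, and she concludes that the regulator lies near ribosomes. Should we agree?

Yes, we should. In living cells, that much cycloheximide for that long can reduce a regulator's ribosomal signal and bring on eIF2α phosphorylation, the mark of initiation arrest. But look at the order of events. Her cells were already fixed when they met the drug. Translation had ended, the proteins were crosslinked, and no stress response could follow. She can therefore count dots per cell, subtract the knockdown mean and summarize across independent cultures in the ordinary way. The excess supports proximity at the moment of fixation.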